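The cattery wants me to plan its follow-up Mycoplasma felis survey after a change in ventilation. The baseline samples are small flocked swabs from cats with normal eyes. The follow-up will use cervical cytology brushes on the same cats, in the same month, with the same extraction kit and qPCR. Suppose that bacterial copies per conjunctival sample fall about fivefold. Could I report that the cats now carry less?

People will ask about seasonal variation, but the sampling month is matched.

I'm more bothered that the collecting instrument changes between time points while the result is counted per sample. It feels safe to move to something more abrasive, as though that could only raise the count. Yet a sampler's output also reflects how well it meets the tissue, retains its catch and parts with it later, and a gain in scraping may not offset losses there.

Our follow-up would have the poorer collector, so we might credit the ventilation with a drop caused by smaller samples. I don't know that bacterial recovery would fall in step with host DNA, but it plausibly could.

I couldn't make that claim, then. From healthy feline conjunctiva, a cervical brush yields only a fifth to a sixth as much host DNA as a small, soft flocked swab, probably in part because it fits less well. That is about the size of the supposed improvement. I'll order the baseline swab model for the follow-up, keep the technique unchanged, and quantify albumin in duplicate in both sets of extracts to check that we collected comparable amounts.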